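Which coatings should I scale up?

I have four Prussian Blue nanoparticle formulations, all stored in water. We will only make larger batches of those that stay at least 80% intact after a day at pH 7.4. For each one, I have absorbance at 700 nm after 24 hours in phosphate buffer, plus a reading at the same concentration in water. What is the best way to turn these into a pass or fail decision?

You need one more reading, so rerun them. Dilute each formulation into the buffer, measure within a minute, and measure that same sample after 24 hours at unchanged pH and wavelength. Pass it if the blank-corrected ratio A(24 h)/A(just mixed) is at least 0.80.

Dividing by the water values could fail good coatings. Simply reaching pH 7.4 causes a near-instant, reversible blue shift that costs about a fifth of the absorbance, using up your whole allowance before anything decomposes. That drop may differ between coatings, so each needs its own reference in buffer.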